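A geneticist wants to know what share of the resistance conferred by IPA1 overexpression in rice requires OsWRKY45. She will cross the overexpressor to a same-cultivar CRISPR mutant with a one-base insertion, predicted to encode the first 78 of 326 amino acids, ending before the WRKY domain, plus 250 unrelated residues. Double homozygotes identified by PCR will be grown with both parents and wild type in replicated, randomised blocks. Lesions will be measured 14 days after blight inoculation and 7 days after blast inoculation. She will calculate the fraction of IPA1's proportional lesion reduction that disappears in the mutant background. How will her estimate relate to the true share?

The first thing I would weigh is whether the mutant retains OsWRKY45 activity, because that would preserve some of IPA1's protection and make her underestimate the share. The predicted protein is almost normal in length, and its transcript may escape nonsense-mediated decay, but length is not function. Everything after residue 78 is in the wrong frame, including the WRKY domain and the C-terminal activation region. A rescue would need a downstream start or altered splicing to supply a substantial amount of correctly framed protein, and nothing here suggests either. Trace amounts would barely shift the estimate. Interference by the abnormal product is also conceivable, but a protein without the DNA-binding domain is much more likely to be inert.

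The other concern is that losing OsWRKY45 may change susceptibility even without IPA1 overexpression. Her design handles this by including the mutant parent and comparing proportional reductions within each background. It would mislead if lesions approached a ceiling, such as blight running the whole length of the leaf, because real differences would then be compressed. That is unlikely to dominate at these standard scoring times and would be obvious during measurement. Using the same cultivar also avoids segregating resistance genes from a second background.

I would expect her estimate to approximate the true share that requires functional OsWRKY45, without a substantial bias in either direction. She should calculate protection in the normal background as one minus the overexpressor-to-wild-type lesion ratio, and protection in the mutant background as one minus the double-homozygote-to-mutant ratio. The share is then one minus the second value divided by the first. For example, protection falling from 60% to 15% gives a share of 75%. She should report blight and blast separately, since their dependence on OsWRKY45 may differ.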